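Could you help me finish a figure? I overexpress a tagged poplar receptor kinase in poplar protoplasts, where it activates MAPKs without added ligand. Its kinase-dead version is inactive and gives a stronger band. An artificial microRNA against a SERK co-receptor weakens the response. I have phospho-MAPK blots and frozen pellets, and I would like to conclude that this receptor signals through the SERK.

Use those pellets to measure the receptor first. Immunoprecipitate it from equal total protein and compare knockdown with control. Your strong kinase-dead band does not predict the outcome, because a partner can support accumulation independently of catalysis. SOBIR1, for instance, rises when its kinase is inactivated but falls when BAK1/SERK3 is silenced. That evidence covers one receptor in one host, so poplar needs its own check.

If your receptor holds steady or rises, this concern disappears. If it falls, receptor shortage could explain the weak MAPK signal, and you should proceed as follows.

1. In unsilenced protoplasts, express the receptor with a neutral control, wild-type SERK or a kinase-dead SERK that competes with the native protein.
2. Adjust plasmid amounts until receptor levels match.
3. Immunoprecipitate the receptor and stain the gel with Pro-Q Diamond, then Sypro Ruby.
4. Divide its Pro-Q intensity by its Sypro intensity, setting the control to 100%. Gauge background with kinase-dead receptor.

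A lower ratio and weaker MAPK activation with mutant than with wild-type SERK would support your conclusion.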